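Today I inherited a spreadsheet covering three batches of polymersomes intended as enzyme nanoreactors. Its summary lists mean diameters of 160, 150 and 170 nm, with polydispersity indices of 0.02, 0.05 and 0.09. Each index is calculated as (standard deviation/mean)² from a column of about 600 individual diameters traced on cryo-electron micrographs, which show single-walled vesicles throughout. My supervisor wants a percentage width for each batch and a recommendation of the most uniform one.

An index like this would be a poor guide to width if it came from dynamic light scattering. There it is inferred from an intensity-weighted correlation decay, which reacts to aggregates, underweights small objects and says nothing about shape. These indices, however, were calculated from individually measured vesicles. Their square roots are the relative standard deviations by definition. The counts run to several hundred, the specimens were never dried, and the morphology is visible. I can take the square roots and rank them.

First, I convert each index. The square root of 0.02 is about 0.14, that of 0.05 is about 0.22, and that of 0.09 is 0.30. The widths are therefore 14%, 22% and 30%. For the final table I will use the unrounded cells.

Second, I multiply each fraction by its mean diameter, which gives standard deviations of about 23, 34 and 51 nm. The percentages would be identical if I worked in radii.

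Third, I consider counting error. For a roughly normal distribution, the relative uncertainty of a standard deviation is about 1/√(2n). With n near 600, that is about 3% of each width, or around one percentage point at most. The gaps between batches are about eight points, so the order is clear.

Fourth, I plot the three columns as histograms with common bins. Beside each I put the mean, standard deviation, percentage width and number counted. The caption will give the definition of the index and say that these are number-based distributions from cryo-electron microscopy.

Finally, I recommend the 160 nm batch, which is relatively narrow at 14%. The 150 nm batch comes second, and the 170 nm batch is broad. The existing data answer the question, so I can send the recommendation today without booking another measurement.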